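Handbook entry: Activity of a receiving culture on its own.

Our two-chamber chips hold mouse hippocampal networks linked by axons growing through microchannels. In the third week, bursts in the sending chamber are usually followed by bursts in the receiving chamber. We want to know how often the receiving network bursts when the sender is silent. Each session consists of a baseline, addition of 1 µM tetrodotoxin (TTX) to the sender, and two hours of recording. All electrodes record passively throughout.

1. Use TTX as planned. It causes trouble when channel axons must be stimulated, because it can disable them, and glutamate antagonists are then the better silencer. These sessions deliver no pulses, so those axons need not stay excitable.
2. Set the receiving fluid level about 2 mm higher to oppose drug entry.
3. Omit the first 20 minutes and include a sham exchange, since handling disturbs firing.
4. Confirm that the sender is silent, so that its drive is gone, and compare the receiver's burst rate with baseline.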